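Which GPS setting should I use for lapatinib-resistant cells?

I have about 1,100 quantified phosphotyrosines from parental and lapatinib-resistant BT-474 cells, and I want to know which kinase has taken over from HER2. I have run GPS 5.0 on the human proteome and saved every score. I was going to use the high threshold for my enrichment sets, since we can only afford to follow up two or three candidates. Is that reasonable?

Start with low instead. For GPS 5.0 tyrosine kinases, going from low (15% false-positive rate) to high (4%) increases overlap between substrate sets, including those of distantly related kinases. Your three best hits could all reflect the same sites. The models may reserve their top scores for a common pool of well-studied sites, although that cause isn't established.

You can settle the choice with your saved scores:

1. Keep known human phosphotyrosines and make sets at 15%, 9% and 4%.
2. Compute intersection over union for all pairs. Tally the kinases reaching roughly 0.5 with any other at each setting.
3. Draw those pairs as a network, coloured by family.
4. If the tally climbs with stringency, temporarily drop the sites assigned to the most kinases and recompute. A fall points to a shared core. Check whether those sites also appear in more databases, which would suggest study bias.
5. Use the setting with the smallest tally that covers enough sites.

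If your winner still overlaps heavily with others, the whole cluster is your candidate until bench work separates them.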